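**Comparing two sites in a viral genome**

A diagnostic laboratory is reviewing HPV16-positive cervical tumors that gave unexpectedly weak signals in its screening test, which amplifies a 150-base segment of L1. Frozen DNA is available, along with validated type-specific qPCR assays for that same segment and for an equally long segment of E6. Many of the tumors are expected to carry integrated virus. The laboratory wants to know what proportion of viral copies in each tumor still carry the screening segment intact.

A simple two-target ratio answers this question. Run the L1 and E6 assays in replicate, convert each result to copies with its own standard curve, and divide L1 by E6. Because E6 is usually retained, the quotient estimates the proportion of viral copies with an amplifiable screening segment. Include intact HPV16 DNA, which should give a value near one and will show the normal scatter. A value of 0.2 would mean that about a fifth of copies retain the segment. Mismatches under a primer or probe can also reduce signal, so sequence the site if a result is doubtful.

Short targets become inadequate when they are used to decide whether a genome is disrupted anywhere. They are blind to breaks beyond their own ends, which is why classifying integration calls for 1–2 kb amplicons across E1 through L1. Here, however, the segment measured is the entire subject of the question. A break elsewhere cannot alter the answer, and a longer product would wrongly count neighboring breaks as loss of the site. The laboratory should use its existing assays and report the result as retention of the screening segment.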